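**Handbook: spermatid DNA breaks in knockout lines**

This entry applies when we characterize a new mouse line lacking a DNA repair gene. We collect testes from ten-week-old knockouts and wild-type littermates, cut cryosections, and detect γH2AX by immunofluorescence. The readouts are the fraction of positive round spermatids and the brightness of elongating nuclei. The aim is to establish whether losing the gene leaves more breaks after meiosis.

These images record antibody wherever it binds, blurred by the optics. Apparent nuclear signal could therefore include cross-reaction with the adjoining acrosome. Support for this is thin and labs' findings differ, so check locally.

1. Include peanut agglutinin at about 5 µg/mL, because no-primary and sex-body controls cannot expose acrosomal binding.
2. Record sequential confocal channels every 0.3 µm, with single-stain controls, so that bleed-through is not mistaken for overlap. Avoid projections, which merge neighboring structures.
3. Survey wild-type stages for γH2AX tracking the acrosome. This determines whether you mask at all.
4. At overlapping stages only, remove the blur-dilated acrosome from the DAPI mask. Elsewhere, masking just discards chromatin.
5. Score round-cell foci and background-subtracted elongating-cell intensity in the resulting region. Match steps, since remodeling produces true γH2AX at about steps 9–12.
6. After masking, report unscorable cells, excluded volume, and unmasked and wider-margin results, because altered acrosomes could imitate a genotype effect.
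7. Confirm differences with a second antibody and a break assay, as γH2AX is indirect evidence.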